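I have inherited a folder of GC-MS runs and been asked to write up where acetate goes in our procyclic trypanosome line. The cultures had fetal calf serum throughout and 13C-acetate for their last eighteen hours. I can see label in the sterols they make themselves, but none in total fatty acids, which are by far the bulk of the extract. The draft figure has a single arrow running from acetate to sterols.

My instinct says the biggest pool should label best, but serum can fill it, and enrichment is tracer carbon over pool carbon. With up to ten times more fatty acid, I could miss incorporation equal to that in sterols.

I'll estimate that fraction from independent figures. If it is near our control scatter, I'll feed [1-14C]acetate, which has almost no background, and separate fatty acid methyl esters from sterols by thin-layer chromatography. Band dpm divided by dpm per nmol of total acetate, per hour and cell number, will tell me whether the figure needs a second arrow.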